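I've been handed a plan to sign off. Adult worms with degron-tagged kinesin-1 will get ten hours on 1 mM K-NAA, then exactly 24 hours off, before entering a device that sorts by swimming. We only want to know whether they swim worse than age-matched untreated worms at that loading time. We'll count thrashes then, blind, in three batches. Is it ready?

A single look at a behaviour after washout gives me pause. Outputs remote from a protein can fail late, possibly as delivered supplies run out, while the protein is still scarce. With this pulse, swimming is nearly normal at removal and poor a day later, so calling that day "recovery" would misdescribe it.

But nobody is inferring a direction of change, or asking about reversibility. We need performance at loading, and that is exactly when we measure it. A defect that arrives late will be counted if it's there by then, and anything later is irrelevant to the sorter.

I'll approve it as written: one thrashing comparison at 24 hours, in three blinded batches.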